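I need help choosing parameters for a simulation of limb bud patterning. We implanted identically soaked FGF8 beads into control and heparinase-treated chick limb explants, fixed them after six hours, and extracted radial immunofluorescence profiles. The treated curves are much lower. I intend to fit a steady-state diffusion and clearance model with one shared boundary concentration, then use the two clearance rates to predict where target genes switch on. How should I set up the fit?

Test the shared boundary concentration before fitting anything. Beads in tissue stripped of heparan sulphate can lose something like half their signal in a few hours. Your model would assign that lost supply to tissue clearance and carry the error into every predicted expression boundary. Treated tissue might even hold more protein than controls early on.

1. Repeat with parallel fixations at one, two, four and six hours.
2. Quantify a narrow strip just within each bead's perimeter. For saturated beads, take an extra, shorter exposure common to all groups.
3. Bin the tissue into 10 µm rings over roughly 200 µm. Correct strips and rings with their respective blank-bead backgrounds, and express both relative to the earliest controls' mean first ring.
4. Integrate each curve. Fit log I against d for an exponential, and log I = a + b log d for a power law, with intensity I at d micrometres from the bead. Choose by residuals, since a power law has no single decay length to export.
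5. Analyse the bead readings first, using a treatment-by-time ANOVA with confidence intervals. Cross-check against a, the estimated log intensity at 1 µm, which is only indirect evidence about the source.
6. Take tissue differences in area and slope from times when beads match, and report depletion elsewhere. Rescaling by the six-hour bead value is unvalidated because the curve reflects the source's history. If only a depleted endpoint is available, you cannot separate clearance from supply.
7. Use a steady-state equation only for a group whose consecutive profiles agree. Settled controls do not establish this for treated limbs.

Depletion has limited supporting evidence, from mouse forebrain, so these measurements must show whether it occurs in limbs. It could reflect faster release or poorer stability, and may explain only part of your lower curves. Hold the gene predictions until you know.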